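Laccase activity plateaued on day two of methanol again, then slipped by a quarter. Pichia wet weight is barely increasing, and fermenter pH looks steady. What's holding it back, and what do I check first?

With growth stalled too, my best bet is a methanol problem, either underfeeding or toxic accumulation. Pause the feed and watch DO. A sharp rise within a minute or so means methanol is limiting, so verify delivery by bottle weight and increase it gradually. Little response suggests accumulation, so hold the feed until DO rises, then restart lower. MutS strains respond slowly and normally grow little, so measure their methanol directly, aiming below 5 g/L.

Next, check ammonium and base consumption, since steady pH can hide nitrogen starvation. Below about 20 mM, add 5 g/L ammonium sulfate. If you use one-fifth basal salts, start future runs with 5 g/L ammonium chloride, since their small nitrogen reserve may run out and trigger proteolysis.

If both are fine, suspect inactive or degraded enzyme. A growing band with falling activity calls for 0.2 to 0.5 mM copper sulfate, while a fading band suggests proteolysis. Either way, try inducing at 20 °C and pH 6.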